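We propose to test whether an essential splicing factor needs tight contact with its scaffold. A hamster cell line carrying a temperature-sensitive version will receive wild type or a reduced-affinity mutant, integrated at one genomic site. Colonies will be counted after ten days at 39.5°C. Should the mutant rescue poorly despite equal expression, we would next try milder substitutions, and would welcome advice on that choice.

**Review.** Both the experiment and its fallback equate heating a protein with eliminating it. Inactive molecules often remain sticky enough to divert partners from active ones. A non-adhesive form of the adhesion protein cadherin, for instance, can stop neurons migrating, probably by monopolising partners inside the cell.

Your endogenous factor might similarly sit on the scaffold, yielding to wild type but excluding the mutant. You would overstate the need for tight contact, and better rescue by milder substitutions would seem to confirm it. This is a suspicion drawn from yeast, and results elsewhere are inconsistent, so it needs a direct test.

Before making more mutants, retest this one with the endogenous protein depleted or deleted. Verify its loss with a blot that distinguishes the transgene product, and compare the original and depleted cells at 39.5°C. Improved rescue would suggest competition, while continued failure would implicate the mutant itself. If the factor self-associates, make the comparison even if rescue is good, since endogenous subunits could be compensating.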